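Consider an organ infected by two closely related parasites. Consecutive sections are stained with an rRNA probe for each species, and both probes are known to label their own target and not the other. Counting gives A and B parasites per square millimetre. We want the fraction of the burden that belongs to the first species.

If the true densities are X and Y, then A = pX and B = qY, where p and q are the fractions detected. Thus A/(A + B) is correct only when p = q. Controls do not guarantee this, and detection can vary between specimens.

Therefore, stain an adjacent section of each specimen with a genus-wide probe. If it detects both species essentially completely, and no others are present, its density G estimates X + Y. Report G − A − B as unassigned. Since none or all of these could be the first species, its share lies between A/G and 1 − B/G, before sampling error.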